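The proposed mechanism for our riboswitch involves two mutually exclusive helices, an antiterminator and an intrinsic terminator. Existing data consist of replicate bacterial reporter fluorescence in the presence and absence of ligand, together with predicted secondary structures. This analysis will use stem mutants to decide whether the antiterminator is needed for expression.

Flip terminator pairs progressively, and verify every resulting terminator in isolation before interpreting its switch. A flip trades the two bases of a pair. Although this conserves pairing, GC content, and the U-tract, about four at the loop end may already weaken termination, so one extensive mutant could falsely appear to refute the mechanism.

Construct two cumulative series, one from each end of the shared segment, omitting no intermediate. Duplicate all constructs, wild type included, without the aptamer or upstream antiterminator strand. Calculate leakage as (F − B)/(C − B), using the duplicate's fluorescence F, cell background B, and a matched no-terminator signal C.

Admit mutants whose leakage is close to wild type, considering replicate spread and dynamic range. This measurement overrides stability predictions and the four-flip guide, whose generality is untested.

Base the primary conclusion on the smallest admitted mutants that remain off in both conditions, checking consistency between series. Flag admitted but constitutively bright mutants for possible upstream misfolding. Attribute brightness accompanied by leakage to terminator damage.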